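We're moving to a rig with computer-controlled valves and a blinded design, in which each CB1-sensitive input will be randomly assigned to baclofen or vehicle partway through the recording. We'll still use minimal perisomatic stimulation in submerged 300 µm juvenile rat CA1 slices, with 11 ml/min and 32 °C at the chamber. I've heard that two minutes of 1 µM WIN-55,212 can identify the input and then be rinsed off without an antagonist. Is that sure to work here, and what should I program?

Yes, you can use it. Your tissue, flow and temperature are the ones in which this works, and automated switching changes none of them. Expect sensitive IPSCs to lose about 40% and to be back after roughly 5 minutes of rinsing. The conventional order, with WIN at the end, would force you to randomize inputs before knowing whether they qualify.

1. Program 5 minutes of baseline, with a stimulus every 10 seconds.
2. Open the WIN valve for exactly 2 minutes, once. Do not let the software wait for a plateau.
3. Switch to recording solution with no CB1 antagonist. Have the program average the sweeps across the dip, including failures, against equally long stretches of baseline.
4. Make the next step depend on a stable return to baseline amplitude, instead of on a timer. Drop any recording that never gets there.
5. Randomize the recovered, sensitive inputs to 5 minutes of 10 µM baclofen or vehicle, and measure minutes 3–5.
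6. Finish both arms with 5 minutes of 5 µM CGP-55845, and use IPSC recovery to tell inhibition from rundown.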